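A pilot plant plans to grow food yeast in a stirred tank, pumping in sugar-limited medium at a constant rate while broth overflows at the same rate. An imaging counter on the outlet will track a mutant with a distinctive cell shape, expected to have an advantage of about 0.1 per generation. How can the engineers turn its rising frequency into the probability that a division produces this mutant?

Fit a stochastic model of the tank's own cell and sugar balances, since this tank is a chemostat.

Start with sugar at concentration S. A genotype with maximum growth rate r and half-saturation constant k divides at g = rS/(S + k). Overflow removes cells at D, the flow divided by volume, giving dx/dt = x(g − D) for density x. Feed at S₀ and consumption at yield Y give dS/dt = D(S₀ − S) − Σxg/Y, summed over parent, shape mutant and other beneficial mutants.

Cells are discrete, so in a short interval Δt, n cells undergo Poisson divisions and removals with means ngΔt and nDΔt. New shape mutants have mean μngΔt, using the parent's n and g, and μ is the probability sought.

Wright–Fisher replaces all this with synchronized generations, which possibly explains its three- to fivefold overestimate of μ on simulated chemostat sweeps of this strength. The factor for a pilot tank need not be identical. Train a neural posterior estimator on simulations of this tank, and read μ from it.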